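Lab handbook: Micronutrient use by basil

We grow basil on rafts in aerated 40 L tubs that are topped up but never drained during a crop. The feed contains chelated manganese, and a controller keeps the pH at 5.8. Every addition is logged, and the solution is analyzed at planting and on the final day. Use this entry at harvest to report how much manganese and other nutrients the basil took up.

Anywhere from none to over half of the manganese (Mn) leaving a closed solution may be absent from the plants. Chelation, pH 5.8 and balanced budgets for other nutrients do not exclude a large gap. Its cause is unconfirmed, and basil needs its own budget.

1. Analyze fresh feed and total the starting fill, top-ups and pH additions, because actual inputs can differ from the recipe.
2. Dry, weigh and analyze young leaves, mature leaves, stems and roots separately. Young leaves alone understate uptake, and roots cannot be assumed to hold whatever is missing.
3. Multiply each tissue's dry mass (kg) by its concentration (mg/kg) and add the products. Report this as uptake, since it counts only Mn found in the basil.
4. Calculate recovery as (uptake + final solution concentration × final volume) / total input for several elements. If most reach 90 to 110% and Mn falls short, list the shortfall as unaccounted for.

If tissue cannot be analyzed, label depletion as an upper bound on uptake. Apply no fixed discount, because the gap varies too widely.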